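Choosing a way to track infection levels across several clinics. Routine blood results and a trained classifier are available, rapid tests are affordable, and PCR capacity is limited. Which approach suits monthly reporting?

I would use rapid tests on a consistent sample of patients at each clinic, with PCR on a subset to correct for test error. This measures infection directly, whereas a classifier using routine bloods can drift with patient mix or other illnesses, and only covers people who have blood taken.

Use one case definition everywhere and test systematically, such as every fifth eligible patient. About 100 per clinic per month gives a 95% margin of roughly eight percentage points at 20% positivity. For small clinics, use a rolling three-month figure.

Send a random selection of both positives and negatives for PCR, perhaps 20 and 40 a month across the network, accumulating results to estimate sensitivity and specificity. Weight these by their sampling fractions, or sensitivity will look too good. Collecting both specimens at the same visit saves recalling anyone.

Report numbers tested, raw positivity and corrected positivity with confidence intervals. Include total attendances, since positivity can fall simply because another illness brings more people in.

If positivity is only a few percent, confirm every rapid positive or consider PCR on pools of about five, once validated. The classifier is worth running as an early warning between reports, but treat its prevalence estimates as provisional, even during test shortages, and check them against local PCR results. Averaging its predictions pulls towards the training prevalence. Corrections such as expectation-maximisation or confusion-matrix inversion can do worse, because they can mistake small differences in blood results between clinics for large differences in prevalence.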